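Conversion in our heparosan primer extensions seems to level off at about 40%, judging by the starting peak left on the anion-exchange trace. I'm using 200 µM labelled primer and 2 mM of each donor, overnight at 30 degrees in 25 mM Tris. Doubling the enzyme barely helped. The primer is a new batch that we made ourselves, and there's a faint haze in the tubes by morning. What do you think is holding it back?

My best bet is that much of the new primer can't be extended, perhaps because it contains free label or has the wrong end. Check it by MS and run an old batch alongside, if you have one.

Next is donor exhaustion. You have only ten equivalents, and chains that have started can outcompete unused primer. If the donor peaks are gone, try 5 mM each with 50 µM primer.

The haze could be manganese precipitate, if you use manganese, or enzyme dropping out as released acid overwhelms the Tris. Check the final pH, and try 100 mM buffer at pH 7.2 with fresh metal salt.

To settle it, collect and desalt the leftover starting peak and put it in a fresh reaction. If it still won't extend, repurify or remake the primer.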